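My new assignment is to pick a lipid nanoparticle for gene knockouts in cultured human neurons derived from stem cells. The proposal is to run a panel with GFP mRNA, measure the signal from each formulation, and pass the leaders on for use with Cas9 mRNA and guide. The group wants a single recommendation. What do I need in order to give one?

What the group really wants is edited neurons, and GFP can put the panel in the wrong order for that. A formulation with several times the signal can edit less than half as well. If I pass on only the leaders, I could lose the best editor and never find out. That doesn't mean I should favour dim ones, as nobody has established how often the order flips.

So I'll use the green run to see that RNA gets in and whether the cells look sick, and keep the faint candidates alongside the strong. Each gets Cas9 mRNA and one common chemically modified guide, 1:1 by mass, at 125 ng total RNA per 20,000 cells in 100 µL. I need three wells apiece.

I should book sequencing for two weeks after transfection, all together, and note survival then. Indels are still accumulating at day four, so reading that early would understate them.

My recommendation will be whichever edits most with tolerable cell loss, once it has held up with fresh particles on another batch of neurons.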